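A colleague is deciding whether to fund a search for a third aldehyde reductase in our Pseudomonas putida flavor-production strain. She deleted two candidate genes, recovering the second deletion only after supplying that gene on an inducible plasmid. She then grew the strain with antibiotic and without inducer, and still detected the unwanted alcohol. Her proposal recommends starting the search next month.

Hold the search, because leaky plasmid expression could explain that alcohol. Despite its awkward construction, the mutant may live without the plasmid. Passage it without antibiotic or inducer, pick the earliest sensitive colonies, and confirm both deletions and plasmid loss by PCR. Sequence the parent and the strain before and after curing. Test unexpected mutations by restoring each gene and checking growth, then disrupting it alone in the parent. Remeasure alcohol and growth beside plasmid-free controls, omitting both additives. Continued production by a verified null would justify searching.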